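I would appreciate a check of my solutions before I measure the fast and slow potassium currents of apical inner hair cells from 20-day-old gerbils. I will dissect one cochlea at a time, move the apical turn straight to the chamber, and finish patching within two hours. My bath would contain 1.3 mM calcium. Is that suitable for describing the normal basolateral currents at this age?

Most people would start with the standard 1.3 mM calcium bath, and that is right here. Millimolar calcium becomes a problem when post-hearing gerbil explants spend days in it. It suppresses the resting transducer current that helps maintain fast BK current, and BK disappears by about day 5. Your recordings end within two hours of dissection, well before that regression develops. Read BK near −25 mV, 1.0 ms into the step, and follow the slow current later in the trace. Go ahead with your bath as planned.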